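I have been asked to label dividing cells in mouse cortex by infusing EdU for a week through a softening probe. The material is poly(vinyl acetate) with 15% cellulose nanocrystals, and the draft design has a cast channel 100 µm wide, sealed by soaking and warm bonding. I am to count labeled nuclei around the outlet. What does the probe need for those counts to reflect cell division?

An unlabeled cell tells me little unless EdU reached it. Cast as drawn, my channel would lose half to three quarters of its depth during sealing. I need to press the dried film before demolding, between PTFE sheets at 90 °C for one hour, so that it holds its shape.

Width matters too, because even pressed 100 µm channels sometimes close in rat cortex. Mice could behave differently, so I should see delivery for myself. I will order a 50 µm mold, press every film, and confirm labeling in a few mice first.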